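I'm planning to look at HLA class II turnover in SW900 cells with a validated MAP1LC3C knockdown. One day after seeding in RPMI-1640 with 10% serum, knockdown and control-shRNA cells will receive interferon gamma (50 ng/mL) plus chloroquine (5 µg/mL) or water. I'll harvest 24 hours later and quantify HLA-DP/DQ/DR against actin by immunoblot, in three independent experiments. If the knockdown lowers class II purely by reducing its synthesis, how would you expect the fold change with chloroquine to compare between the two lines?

A cell in this experiment meets both agents at once. Chloroquine accumulates in its acidic compartments within minutes to an hour or so, while interferon gamma must first induce CIITA and then class II transcription. Most new class II protein therefore appears in the second half of the incubation, when lysosomes are already affected. At harvest, the cell is probably still accumulating it.

If the knockdown only scales down synthesis, each molecule it makes faces the same fate as one in a control cell. The amount at 24 hours is then proportional to synthesis, with or without chloroquine, and that factor cancels in the ratio. This holds even before steady state, provided the timing of induction is similar.

The dose might be too low to impair degradation. However, 5 µg/mL is roughly 10 µM as the diphosphate, or 16 µM as free base, which commonly impairs lysosomal function over a day. Inhibition may be partial, but that would shrink the response in both lines without separating them. Accumulation of LC3B-II and p62 in the same lysates would confirm drug activity.

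The age of the molecules also matters. Class II is generally long-lived, and much of the induced pool will be only hours old, so there may be little degradation to prevent. This limits sensitivity to small differences in turnover, although degradation fast enough to cause a large deficit should still produce preferential recovery in the knockdown.

The fold change with chloroquine should therefore be about the same in both lines, and probably modest, roughly between one and twofold. The knockdown should remain lower by the same proportion under both conditions. Calculate chloroquine over water within each line, keeping bands in the linear range. Matching ratios would be consistent with reduced synthesis, and lower HLA-DRA mRNA would support it more directly.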